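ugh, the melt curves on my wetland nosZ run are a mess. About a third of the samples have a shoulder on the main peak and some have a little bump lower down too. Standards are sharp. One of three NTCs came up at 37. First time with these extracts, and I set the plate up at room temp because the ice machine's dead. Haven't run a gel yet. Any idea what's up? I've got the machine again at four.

My bet is that the shoulders are real nosZ diversity and the low bumps are primer dimer. Wetland communities give amplicons of varying GC content, while a single-sequence standard melts sharply. Warm setup encourages dimers, especially without a hot-start enzyme, and could explain the NTC too.

Before four, look at that NTC's melt. A low peak matching the bumps suggests dimer, while one near the standard suggests trace contamination, so use fresh water and primer aliquots. Either matters little for samples at least five cycles earlier.

Then run a 2% gel with a few messy samples, a clean one, a standard and the NTC, opening the plate away from your setup bench. One band of the right size is consistent with diversity and needs no fix today. Fuzz below 100 bp is dimer, and other bands mean off-target priming.

For the rerun, borrow ice or use a chilled block, and include 1:10 dilutions, since new wetland extracts often carry inhibitors. For dimers, try halving the primers or adding a read about 3 °C below where the real product starts melting. For extra bands, use the slot for an annealing gradient up to about 5 °C above your current setting.

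If the bands persist, sequence a few products and consider another primer pair before trusting those samples' counts. Even a single band can hide unrelated products that inflate SYBR counts, and Sanger reads can miss them. Unless your primers have been checked by deep sequencing in similar soils, deep-sequence a few products to see what fraction is nosZ, or report the counts as apparent copies that may be inflated.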